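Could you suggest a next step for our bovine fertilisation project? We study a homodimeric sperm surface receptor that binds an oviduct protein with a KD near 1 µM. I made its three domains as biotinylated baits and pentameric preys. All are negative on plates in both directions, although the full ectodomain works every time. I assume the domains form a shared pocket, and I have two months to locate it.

Start by putting all three negative baits through surface plasmon resonance. Your plates do not establish a shared pocket, because an isolated domain from a dimer can fail there while retaining almost full affinity on a sensor surface.

1. Bind about 150 response units of tag-only control to a streptavidin chip. Capture each domain and the full ectodomain at 150 × construct mass / control mass.
2. Inject freshly gel-filtered, monomeric oviduct protein at 0.1 to 10 µM. Use 20 µl/min for equilibrium and 100 µl/min for kinetics.
3. Subtract the control and fit plateaus to R = Rmax × C / (KD + C), with C the injected concentration. Compare affinity and dissociation with the full ectodomain.
4. Retry negatives at greater density with a matched control, check duplicates after regeneration, and repeat with new preparations.

A domain showing specific, saturable binding near 1 µM carries the main site. Such recoveries rest on sparse evidence and are not guaranteed. If nothing binds, assess folding and oligomeric state, then spend your remaining time on adjacent pairs and forced dimers.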